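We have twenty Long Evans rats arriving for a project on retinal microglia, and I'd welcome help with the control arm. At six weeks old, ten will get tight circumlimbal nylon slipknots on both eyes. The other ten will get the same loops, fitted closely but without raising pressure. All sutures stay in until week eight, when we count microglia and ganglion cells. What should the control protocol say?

The usual protocol accepts a sham once its postoperative pressure reads normal, but that reading comes too early. In these rats, about half of snugly sutured eyes develop sustained hypertension within three to five weeks. They lose ganglion cells, narrowing your group difference.

Tie your ten controls so that gaps show between nylon and conjunctiva. Some eyes will still become hypertensive, so measure awake pressure weekly through week eight. Specify now that a control eye is counted only if at least 80% of its readings fall below 20 mmHg.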